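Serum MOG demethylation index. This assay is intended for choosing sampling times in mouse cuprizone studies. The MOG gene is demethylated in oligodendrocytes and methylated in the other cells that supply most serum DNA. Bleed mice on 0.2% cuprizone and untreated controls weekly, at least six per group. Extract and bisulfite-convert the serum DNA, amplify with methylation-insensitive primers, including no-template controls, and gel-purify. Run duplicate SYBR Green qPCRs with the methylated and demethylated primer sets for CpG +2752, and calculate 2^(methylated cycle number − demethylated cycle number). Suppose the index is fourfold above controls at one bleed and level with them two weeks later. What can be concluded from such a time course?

The time course indicates a transient rise in circulating oligodendrocyte DNA, consistent with a wave of cell death, and identifies the elevated bleed as the time to sample. The demethylated primers may amplify some of the abundant methylated template, but this would add a similar floor to the index in treated and control mice. Such a floor would shrink a real increase and would not create a fourfold peak that later disappears. Because serum DNA clears within hours, each bleed reflects recent death. The return to control levels therefore means that excess release is no longer detectable, and does not imply remyelination. Weekly bleeds locate the peak to within about a week.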